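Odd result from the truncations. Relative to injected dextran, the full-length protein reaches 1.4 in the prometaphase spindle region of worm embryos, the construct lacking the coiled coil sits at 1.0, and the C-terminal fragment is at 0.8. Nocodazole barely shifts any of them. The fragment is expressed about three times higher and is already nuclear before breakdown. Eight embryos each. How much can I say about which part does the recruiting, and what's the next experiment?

You can say that the coiled coil is needed for full enrichment, provided the difference holds across individual embryos, but not that it is sufficient. It could act through dimerization or folding. Recruitment also looks largely microtubule independent, assuming nocodazole removed the spindle.

Don't yet call 1.0 unrecruited or 0.8 excluded. Dextran itself concentrates in the worm spindle region after envelope breakdown, lowering all three values. An inert protein might read 0.8 or less, in which case your deletion, and possibly the fragment, retains some activity. The fragment is also inconclusive because overexpression could saturate binding sites and it starts inside the nucleus.

I'd proceed in this order:

1. Check each channel's spindle-to-cytoplasm ratio in your existing movies. Measure free GFP, and ideally a size-matched inert fusion, the same way. This sets your baseline. For an injected reference, changing dextran size is unlikely to help. Use labeled polyethylene glycol (PEG), which shouldn't accumulate, and check that it plateaus at the same level as GFP.
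2. Test the coiled coil alone alongside the other constructs at matched expression, with about 15 embryos each over several days, aligned to envelope breakdown. A leftover nuclear pool should disperse, whereas recruited protein should build up or persist.
3. Repeat after depleting the endogenous protein, using RNAi-resistant constructs, since truncations can hitchhike on it.

If the coiled coil alone enriches after depletion, you have a recruiting domain. If it doesn't, replace it in the full protein with an unrelated dimerizer such as the GCN4 zipper. Rescue would suggest that it supplies dimerization while another region binds.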